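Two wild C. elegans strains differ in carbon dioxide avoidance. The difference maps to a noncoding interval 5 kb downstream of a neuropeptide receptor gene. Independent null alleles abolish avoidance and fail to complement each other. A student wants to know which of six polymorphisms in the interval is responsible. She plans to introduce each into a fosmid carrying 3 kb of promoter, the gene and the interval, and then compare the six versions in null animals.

**Why might all six versions fail alike?**

Mapping reveals only sequence that differs between strains. Essential elements shared by both may lie far outside her fosmid, including upstream. If the starting construct cannot rescue, even the causal change may look inert.

**What should she build first?**

She should co-inject overlapping fosmids that extend roughly 25–40 kb on both sides and include the whole of any neighbor containing the interval. These can recombine within arrays. She should use about 10 ng/µL each plus a fluorescent marker, with single-fosmid, compact-construct and marker-only controls. Every mixture needs at least three independent lines, each assayed at least three times.

**When can she compare polymorphisms?**

She can begin once avoidance is restored and disrupting the receptor gene in the construct removes that rescue. Because the suggested distances come from just one locus, she should trim each end to find her own boundaries. She can then make the swaps in a design that still rescues, allowing for variation between arrays.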